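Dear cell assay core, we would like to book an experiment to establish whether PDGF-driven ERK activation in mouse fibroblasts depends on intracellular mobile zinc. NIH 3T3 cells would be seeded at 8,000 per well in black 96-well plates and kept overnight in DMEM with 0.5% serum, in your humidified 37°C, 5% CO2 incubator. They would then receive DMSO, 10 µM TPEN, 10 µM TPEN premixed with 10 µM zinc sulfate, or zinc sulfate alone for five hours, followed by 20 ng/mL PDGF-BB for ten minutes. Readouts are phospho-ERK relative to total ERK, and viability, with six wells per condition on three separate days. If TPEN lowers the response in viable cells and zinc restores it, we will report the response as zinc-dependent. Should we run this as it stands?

A fall in phospho-ERK tells us that its phosphorylation has slowed or its removal has accelerated, so we need to ask how else TPEN could do that. Cell loss is largely covered by total ERK and viability, solvent effects by DMSO, and direct stimulation by zinc by the zinc-only wells. Replication over three days is adequate.

Metal specificity is harder to dismiss. TPEN binds copper even more tightly than zinc, and copper supports the activity of MEK, the kinase that phosphorylates ERK. Five hours of chelation in low serum could therefore lower our signal through copper while the cells remain viable. Would the rescue exclude that? Premixing equal amounts of zinc and TPEN fills the chelator before it meets the cells. Copper can in principle displace that zinc, but we do not know how far exchange would proceed inside them. A restored response might therefore show only that inhibition needs unoccupied TPEN. Adding a copper premix would not settle it, because that would disable the chelator whichever metal matters.

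The exposure also weakens the word “mobile”. A membrane-permeant chelator should lower the mobile pool within minutes, whereas five hours allows time for zinc to leave proteins and for gene expression to change. Neither alternative is certain to operate, but either could give exactly the result we intend to call positive.

I am confident that we should revise the design before booking. We should shorten the pretreatment to about 20–30 minutes and add a parallel arm with a copper-selective chelator such as tetrathiomolybdate, at a dose verified to lower available copper in these cells. If brief TPEN inhibits, the zinc premix does not, and copper depletion leaves the response intact, we can report good evidence for dependence on mobile zinc. If copper depletion also inhibits, the metal responsible remains unresolved.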